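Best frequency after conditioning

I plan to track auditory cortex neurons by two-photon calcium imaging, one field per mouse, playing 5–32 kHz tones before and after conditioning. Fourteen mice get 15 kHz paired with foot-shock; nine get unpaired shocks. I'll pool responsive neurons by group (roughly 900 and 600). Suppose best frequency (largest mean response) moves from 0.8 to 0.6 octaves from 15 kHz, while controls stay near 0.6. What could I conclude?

I notice that the groups differ beforehand by the whole size of the effect, and finish in the same place. Each field samples one patch of the tonotopic map, so I have fourteen and nine placements, and a chance 0.2-octave imbalance is quite plausible.

What else could move best frequency? The indicator buffers calcium, the window can cloud, illumination bleaches, and restraint and shock alter arousal. These should affect both groups similarly, and none should favour 15 kHz. But along with ordinary drift, they can change which tone wins, and that error depends on where neurons start. Randomly redrawn best frequencies across this range would average roughly 0.7 octaves from 15 kHz, or less if middle frequencies dominate. A group starting at 0.8 would therefore move inward, while one at 0.6 might barely move. That could explain much of this shift.

I couldn't conclude that pairing retuned the neurons, because these controls don't show what happens from a start of 0.8. I'd compare tracked neurons matched for starting best frequency, with mouse as the unit, and estimate drift from two pre-conditioning sessions. Only extra movement toward 15 kHz in paired mice after that matching would support learning.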